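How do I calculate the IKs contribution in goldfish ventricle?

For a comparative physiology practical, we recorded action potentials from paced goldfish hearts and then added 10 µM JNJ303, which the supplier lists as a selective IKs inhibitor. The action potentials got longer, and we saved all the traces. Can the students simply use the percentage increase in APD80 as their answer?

An action potential lengthens whenever outward current falls or inward current rises, so many different drug actions can produce your result. The supplier's description refers to mammalian channels. In zebrafish, 10 µM JNJ303 leaves Kv7.1/KCNE1 largely unblocked but still adds something like 15% to APD80, probably by acting elsewhere. That may not transfer to goldfish, but it means the label cannot identify the current.

Have the students find where the extra time appears. They should measure the durations at 25% and 80% repolarization, then compare APD80 − APD25 before and after the drug, allowing for drift in untreated hearts. IKs block should enlarge that gap and reduce APD25/APD80. If both durations shift by the same number of milliseconds, another target is more likely.

Next session, suppress IKr with 10 µM E4031 for 30 minutes, check that recordings are steady, and apply both drugs together. An IKs blocker should now have a greater effect.

A firm assignment also needs voltage clamp of the goldfish channel. Until then, students should report the prolongation and say that its cause is unassigned.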